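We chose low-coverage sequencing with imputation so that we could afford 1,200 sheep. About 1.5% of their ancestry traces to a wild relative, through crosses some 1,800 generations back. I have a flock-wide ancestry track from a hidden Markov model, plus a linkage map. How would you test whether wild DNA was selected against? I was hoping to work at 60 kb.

Establish the track's resolution before testing anything. With so little ancestry, from so long ago, different programs tend to give only loosely related tracks across tens or hundreds of kilobases, converging above several megabases. That guidance comes from limited evidence, and shallow reads may make matters worse, so measure it in your sheep.

Run two more programs, and export both average posteriors and calls at lenient and strict cutoffs. Put everything on one evenly spaced grid, with outlying recombination rates capped. Decompose each chromosome with the maximal overlap Haar wavelet transform, since 60 kb bins would mix local and long-range variation. Correlate coefficients between tracks at every scale, weighting chromosomes by length and leaving out one at a time for jackknife errors. Then repeat against recombination.

A positive correlation that holds across programs and cutoffs, at scales where the tracks match, supports purging, provided gene density does not explain it. Distrust a negative one at short range. Slowly recombining regions retain longer segments that programs catch more readily, and extra animals will not cancel that bias.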